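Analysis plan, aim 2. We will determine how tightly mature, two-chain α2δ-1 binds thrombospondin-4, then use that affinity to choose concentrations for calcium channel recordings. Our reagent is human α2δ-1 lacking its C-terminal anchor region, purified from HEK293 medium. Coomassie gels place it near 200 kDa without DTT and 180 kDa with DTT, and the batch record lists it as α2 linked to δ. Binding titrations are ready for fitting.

Before assigning any affinity to the mature subunit, we will establish which form was titrated. This kind of construct can run about 20 kDa lower after reduction while remaining mostly one chain. The batch will therefore be relabelled "probably mostly uncleaved" pending two tests.

1. We will blot reduced and unreduced aliquots with a δ-specific antibody, keeping the 25 kDa region on the gel. Signal in the reduced main band will indicate uncleaved protein. A faint small band alongside it will suggest minor cleavage.
2. We will incubate aliquots with and without 10 mM DTT overnight at 4 °C, desalt, and compare them by linear-mode MALDI-TOF in sinapinic acid. Cleaved protein should lose about 11 kDa plus glycans, whereas uncleaved protein will keep essentially the same mass.

Conflicting results will prompt a repeat with denaturing reduction. Neither test is quantitative enough to correct the fits for a cleaved fraction.

Uncleaved protein also binds thrombospondin-4, so a good titration cannot demonstrate maturity. If δ stays attached, we will report the affinity for predominantly uncleaved soluble α2δ-1 and note that it may not reproduce mature channel regulation.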